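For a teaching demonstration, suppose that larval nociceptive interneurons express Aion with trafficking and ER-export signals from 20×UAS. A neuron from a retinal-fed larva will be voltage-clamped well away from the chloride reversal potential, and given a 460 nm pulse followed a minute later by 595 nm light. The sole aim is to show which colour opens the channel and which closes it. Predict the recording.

Model answer. Efficient delivery combined with heavy production can disturb a system before a tool is activated. Indeed, this construct impairs baseline nociception in larvae, for unknown reasons, and the weaker 5×UAS vector is preferable for behavioural work.

That disturbance misleads only when the conclusion requires a normal starting state. Here the question concerns the channel's own response to colour, read as changes of current within one clamped cell. An altered resting state would not exchange the opening and closing wavelengths.

Blue light should evoke a current that persists after the pulse, and 595 nm light should return it towards its initial level. The 20×UAS line can be used as planned.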